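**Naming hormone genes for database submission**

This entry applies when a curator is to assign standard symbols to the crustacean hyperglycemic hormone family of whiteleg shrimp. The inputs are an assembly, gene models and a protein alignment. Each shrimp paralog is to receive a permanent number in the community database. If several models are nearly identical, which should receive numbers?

A gene annotated in this shrimp can belong to an integrated virus. A nimavirus of around 280 kb occurs in multiple copies, and its hormone-like genes, with conserved domains and predicted introns, appear to enlarge this family.

1. Hold back symbols for near-identical models, since gene structure cannot establish that they are the shrimp's own.
2. Align their contigs and find the full shared block, because immediate neighbours may also look host-like.
3. Search that block with proteins and profiles. Several large DNA virus genes around a model, such as polymerase, capsid and envelope genes, identify it as virus-borne.
4. For a viral block, try building a consensus from genomic BLASTN matches and extending it to both ends. Divide total matched length by consensus length, using matches above 95% identity for these recent insertions. This gives a copy estimate to compare with the gene count.

Is this sure to work? You can rely on clearly viral surroundings to classify a model. Step 4 is only a first thing to try, and uneven representation of viral segments can make the numbers differ. Let location decide: number the host genes, register virus-borne ones separately, and defer those whose contigs are too short to place.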